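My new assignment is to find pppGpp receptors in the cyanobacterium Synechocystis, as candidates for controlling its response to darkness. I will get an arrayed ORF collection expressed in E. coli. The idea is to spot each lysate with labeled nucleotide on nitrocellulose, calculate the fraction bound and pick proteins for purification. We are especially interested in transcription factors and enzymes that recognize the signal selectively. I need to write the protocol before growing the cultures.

The standard route would be to screen once and challenge only the hits with GTP. Its weakness is that a real receptor can land slightly below the cutoff without competitor, although it would be near the top with GTP in the reaction. I would never get as far as challenging it.

That gain is known for PurR, in E. coli lysates expressing Bacillus anthracis proteins, so for my collection it is a possibility to allow for. GTP probably strips probe from proteins that bind both nucleotides and tightens the background. But variation between runs might be responsible, in which case a plain repeat could do as well.

My protocol will be as follows.

1. I will make enough lysate to assay the entire collection twice.
2. Both passes will contain about 0.2 nM ³²P-pppGpp. One will have no competitor and the other 100 µM unlabeled GTP, a workable if unoptimized level.
3. After spotting and imaging, I will score each plate and condition separately, using Z = (fraction bound − plate mean) / plate standard deviation.
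4. I will keep every well above 2.5 in either pass. Many plain hits may vanish with GTP, and they could be real targets that bind both nucleotides.
5. I will treat those that remain or newly appear as possibly selective, and confirm candidates with binding curves on purified protein. Withstanding 100 µM GTP will not prove selectivity at the millimolar levels in cells.

If anyone wants to drop the second pass, I will first dilute a known selective binder in empty-vector lysate to span the cutoff. I will assay it beside a typical library plate in three paired runs with and without GTP, scoring against library wells only and including a GTPase to confirm competition. If GTP lifts borderline dilutions beyond the scatter between runs, both passes stay. Otherwise I can screen plain and retest near-cutoff wells both ways.

For now, I am growing enough culture for two passes.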